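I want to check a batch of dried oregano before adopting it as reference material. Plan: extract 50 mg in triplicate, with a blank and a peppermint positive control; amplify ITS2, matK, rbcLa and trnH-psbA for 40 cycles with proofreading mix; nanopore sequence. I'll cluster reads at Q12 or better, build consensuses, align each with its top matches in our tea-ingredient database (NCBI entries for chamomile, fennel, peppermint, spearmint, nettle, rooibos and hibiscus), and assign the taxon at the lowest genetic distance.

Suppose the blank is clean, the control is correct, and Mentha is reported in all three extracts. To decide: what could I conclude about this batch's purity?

I'll start with a perfectly pure oregano leaf and follow its DNA. Extraction should release it, and all four markers are reasonable targets, although some will amplify better than others. Peppermint from the positive control could get in along the way, but a clean blank makes contamination of all three extracts unlikely.

Next the amplicons become reads. At Q12, individual reads can contain errors at several percent of positions, but clustering and consensus remove most of these. Random errors would hardly recreate mint's distinguishing bases across several markers, so I should arrive at essentially correct Origanum sequences.

Then I give those sequences a name, and here their identity is lost. The database contains no oregano, and the rule assigns the nearest available taxon with no limit on how distant it may be. Peppermint and spearmint are the only entries in oregano's family, Lamiaceae, and are much closer to it than chamomile, fennel, nettle, rooibos or hibiscus. Pure oregano will therefore be reported as Mentha in every extract. The peppermint control passes because its sequence is represented, and the blank has nothing to misname. Real mint would get the same label, as would marjoram or thyme, while adulterants such as olive leaf would also be forced onto a wrong name.

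So I could conclude nothing about purity from this result, which is exactly what I expect from pure oregano and is no evidence of mint contamination. I would reanalyse the existing consensuses against a broad database containing authenticated Origanum, its relatives and likely adulterants such as olive, myrtle and Cistus, requiring a close match and leaving poor matches unassigned. I would rely most on ITS2 and trnH-psbA, since rbcLa separates these relatives poorly, and run authenticated oregano alongside. Only a separate cluster closely matching Mentha, beside the Origanum clusters, would support real mint in the batch.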